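When can you trust a difference between two numbers? Pooled lung-function references show a surprisingly gentle decline in old age. This is probably because ancestry groups with larger lungs make up more of the oldest data, so the curve partly records who was included.

Likewise, a DNA replication origin can seem stronger after a deletion. Its activity is read at one point on a peak of newly made DNA, and the deletion moves that point nearer the summit. In both cases, what is being sampled changes unannounced.

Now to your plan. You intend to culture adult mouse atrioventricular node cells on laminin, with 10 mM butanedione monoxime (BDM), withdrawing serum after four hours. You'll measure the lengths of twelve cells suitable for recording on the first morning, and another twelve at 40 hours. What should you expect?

I expect similar averages, whatever the dish does, because suitability can select an ever narrower group. Your late cells resemble the oldest lung donors, and choosing them moves you toward the summit of the distribution. You could announce preservation amid widespread decline.

In the neighbouring sinoatrial cells, BDM can allow as much shortening and rounding as no drug, while sparing a few. There, 20 µM (S)-nitro-blebbistatin can preserve length and spindle fraction, whereas about 6.5 µM blebbistatin keeps length but loses some spindles. Reports conflict, and for your cells I have only a suspicion. Please share three isolations among those treatments and plain medium. At both times, photograph random wide fields, measure midlines, and count spindles against all cells, rounded ones included.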